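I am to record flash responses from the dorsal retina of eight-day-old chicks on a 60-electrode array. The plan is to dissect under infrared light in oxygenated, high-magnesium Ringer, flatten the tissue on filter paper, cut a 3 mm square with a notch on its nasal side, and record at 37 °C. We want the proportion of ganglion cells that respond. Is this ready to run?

Bleached photopigment is the obvious worry, but the infrared dissection takes care of that.

What holds my attention is that I will be working on living tissue just before asking how it normally behaves. Cells react quickly to preparation, and the reaction gets recorded as their nature. Immortalized APOE3 astrocytes do this when washed into serum-free saline: within minutes their calcium peaks rise to those of APOE4 cells, probably because lipoproteins are lost, and a real difference disappears.

My equivalent of the wash is the cutting. Bird retina can answer a small injury with spreading depression, a wave of depolarisation moving a few millimetres per minute. It could cross my whole piece, and I would count suppressed cells as unresponsive.

So the notched square has to go. Corners tend to start these waves in chick retina, even in raised magnesium, though that is practical experience and the gain from rounding is unmeasured. I will choose an area that never folded during flattening and cut a smooth, rounded piece 2–3 mm across, going smaller if a fold is in the way. A sketch will replace the notch. In the chamber I will trim off forceps damage without making new corners, watch for an advancing milky front, and confirm that repeated flashes give stable responses across the array.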